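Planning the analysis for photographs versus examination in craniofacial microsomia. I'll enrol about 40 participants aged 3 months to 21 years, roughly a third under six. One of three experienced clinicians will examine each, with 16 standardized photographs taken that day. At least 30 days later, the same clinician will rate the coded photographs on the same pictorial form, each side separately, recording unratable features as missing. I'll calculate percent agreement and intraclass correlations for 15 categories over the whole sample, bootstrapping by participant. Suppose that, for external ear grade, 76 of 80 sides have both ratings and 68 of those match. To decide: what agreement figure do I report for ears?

I start with the denominator. Agreement can only be observed where both ratings exist, which gives 68 of 76, or 89.5%. Dividing by 80 would treat unratable ears as disagreements and mix two different questions. Could the four missing sides be the difficult ones? They could, but if all had disagreed the figure would be 85%, and if all had agreed it would be 90%, so they cannot change the picture much.

Next I wonder whether pooling hides poor performance in young children. About a third of the sample means roughly 26 sides, and if all eight mismatches fell there, their agreement would be only around 70%. But that needs an extreme concentration of errors, and I see little reason to expect it for ears. Ear grade depends on static anatomy, which a clear side view captures without the child following instructions. Cooperation matters much more for facial movement or occlusion. An unusable photograph would also tend to become a missing rating, and only four sides are missing. I would keep the pooled figure.

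I also consider that many participants will have one normal ear, which is easy to match. That could make agreement higher than it would be among affected ears alone, but each side is what the form rates, and the planned intraclass correlation helps put raw agreement in context. Bootstrapping by participant already handles the dependence between sides.

I would report 89.5% exact agreement for external ear grade (68 of 76 sides with both ratings), stating that 4 of 80 sides, or 5%, lacked a paired rating. I would give the participant-bootstrap 95% confidence interval and the intraclass correlation alongside it, and describe it as agreement between photographs and examination by the same clinician.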